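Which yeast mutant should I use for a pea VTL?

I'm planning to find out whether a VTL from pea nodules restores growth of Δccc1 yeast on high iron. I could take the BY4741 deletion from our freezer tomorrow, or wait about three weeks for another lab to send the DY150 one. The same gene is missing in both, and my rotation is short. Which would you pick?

Wait for DY150, and do your cloning in the meantime. Sharing a deletion doesn't make these strains interchangeable. Medicago truncatula VTL4 and VTL8 give partial rescue in DY150, which comes from W303, and none in BY4741. The reason is unknown. Your pea protein may or may not behave like them, but a blank result from the freezer strain would leave you needing DY150 anyway.

Clone into pYES2, and ask the other lab whether they can send VTL4 or VTL8 too. Arabidopsis VIT1 is the standard positive control and belongs on the plate, but it can't assure you that the assay picks up VTLs. Add the mutant and its wild-type parent, each carrying empty vector.

Spot a fivefold dilution series on synthetic galactose medium minus uracil, with 5 mM FeSO4 in one plate and no extra iron in the other. Look for better growth than the empty-vector mutant on iron, even if it falls well short of wild type.

A well-controlled positive in BY4741 would count, but with time for only one attempt, spend it on DY150.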